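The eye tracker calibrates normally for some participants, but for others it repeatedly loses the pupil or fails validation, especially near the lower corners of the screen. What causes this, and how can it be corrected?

Most likely the upper eyelid and lashes cover the pupil when those participants look down. Watch the eye image while they fixate the lower corners to tell the causes apart.

1. If the lid cuts into the pupil, lower the camera so it looks up more, and position their eyes level with the top quarter of the screen or slightly lower. A brighter room also shrinks the pupil.
2. If lashes get mistaken for pupil, remove mascara and reset the threshold. Keep makeup remover handy.
3. If glasses cause glare or obstruction, tilt them slightly or adjust the camera.
4. If the corneal reflection disappears in the corners, move the screen farther away.

Failing that, try the other eye, or shrink the calibration area and keep your stimuli inside it.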